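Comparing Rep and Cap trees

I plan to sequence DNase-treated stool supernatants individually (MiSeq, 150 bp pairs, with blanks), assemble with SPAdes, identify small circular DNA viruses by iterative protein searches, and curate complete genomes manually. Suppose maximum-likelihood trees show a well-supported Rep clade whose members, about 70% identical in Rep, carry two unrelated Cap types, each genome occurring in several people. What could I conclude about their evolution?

Related Reps paired with unrelated Caps imply different histories for the two genes, provided the pairings are real. The main alternative is an assembly that joins genes from viruses sharing a sample.

SPAdes typically uses k-mers up to about 77 bases for these reads, so a false join needs an identical stretch of roughly that length. At about 70% nucleotide identity, differences occur every three or four bases on average, and 70% protein identity implies broadly similar divergence. A conserved origin could be identical for perhaps 10 to 40 bases, but 150-base reads and inserts of a few hundred bases span it easily. The same error would also have to recur in separately assembled samples from several people. Chimeras are therefore very unlikely, and even coverage with read pairs spanning both gene junctions would confirm this during curation.

Rapid Cap divergence is another possibility, but erasing all recognisable homology while Rep retains 70% identity would require an extreme rate difference, and would not readily produce two discrete types.

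The supported conclusion is that recombination replaced the capsid gene at least once in this lineage's history, yielding viruses that now circulate. Rep ancestry thus does not represent the whole genome. Establishing the direction and number of exchanges requires outgroups and a separate tree for each Cap type, since unrelated proteins cannot be meaningfully aligned.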